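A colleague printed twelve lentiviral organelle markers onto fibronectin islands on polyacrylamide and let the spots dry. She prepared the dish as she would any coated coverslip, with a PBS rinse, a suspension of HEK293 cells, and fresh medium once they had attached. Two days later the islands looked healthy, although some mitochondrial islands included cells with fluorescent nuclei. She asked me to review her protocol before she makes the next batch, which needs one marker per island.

Mixed islands can arise when liquid carries vector, or loosely attached cells bearing it, between spots. Undisturbed, dried vector appears to stay largely where it was printed, so both her PBS rinse and her early medium change could add contamination. She should drop both, gently seed the unrinsed array, leave it still for 30 minutes at room temperature, and move it to the incubator in the same medium. The evidence is only qualitative, so she should include vector-free islands and check what fraction of their cells fluoresce.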